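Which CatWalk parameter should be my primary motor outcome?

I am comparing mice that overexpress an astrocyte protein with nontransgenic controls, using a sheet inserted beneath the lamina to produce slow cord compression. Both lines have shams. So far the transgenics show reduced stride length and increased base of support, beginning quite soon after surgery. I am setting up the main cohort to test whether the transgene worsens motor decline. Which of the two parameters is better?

Neither is safe alone. Mice that hurt also shorten and widen their steps, so your transgenics could have better motor capacity and still score worse. Changes appearing before weakness is expected make this especially worth checking.

Run 0.4 g von Frey and tail flick assays beside CatWalk at baseline and fortnightly in all four groups. You want both, because heat responses can diverge weeks before touch responses.

Take your motor outcomes from two endpoint tasks. One is swim speed at 25–30°C, which largely removes pressure on the paws. Discard stretches with pauses or wall contact. The other is rotarod: train slowly for 30 minutes a day for five days, then average three runs from 3.5 to 35 rpm, stopping at 500 seconds. Don't start earlier, since you might inadvertently be giving physiotherapy. Compare each line with its own shams, using their swim speeds if all shams reach the cap.

If transgenics also do worse on both tasks, a real deficit is supported. If they do better and are hypersensitive, guarding is plausible. Direct evidence is scarce, so see whether a non-sedating painkiller closes the gait gap.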